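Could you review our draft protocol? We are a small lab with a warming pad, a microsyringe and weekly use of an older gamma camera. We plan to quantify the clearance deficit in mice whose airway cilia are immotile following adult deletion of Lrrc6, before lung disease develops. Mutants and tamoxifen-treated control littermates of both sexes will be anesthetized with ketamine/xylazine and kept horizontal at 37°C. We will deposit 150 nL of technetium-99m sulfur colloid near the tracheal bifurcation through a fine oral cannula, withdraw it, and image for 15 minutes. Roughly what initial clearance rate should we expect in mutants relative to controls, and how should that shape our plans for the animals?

With immotile cilia, we would expect essentially no cilia-driven transport. But our camera follows a deposited liquid, so before predicting zero clearance we need to ask what else could move it. Sulfur colloid is not appreciably absorbed, macrophage removal is too slow, and decay is only about 3% in 15 minutes. Horizontal positioning limits drainage, and coughing should be negligible under anesthesia.

The mice are still breathing, though. Spread over a few square millimeters, 150 nL forms a watery layer tens of micrometers deep, well above the cilia. Taking a tracheal diameter of 1 mm and airflow of about 1 mL/s, we get a wall shear stress near 0.2 Pa, enough to move that layer at millimeters per second. Ciliary transport manages millimeters per minute. Most of the airflow-driven motion reverses with each breath, and it weakens as the film thins, but a net imbalance of a few percent could rival the cilia. Capillary spreading and liquid drawn along by the cannula could add to it. All of these can operate in mutants, whose airways are not yet obstructed by mucus.

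Our short recording could therefore be dominated by movement of the droplet, with ciliary function showing mainly in the removal of whatever stays behind. An older camera will struggle to separate these processes along a trachea about a centimeter long.

We should thus plan for an initial mutant rate of the same order as controls, possibly indistinguishable from them. That rests on rough fluid mechanics, the net movement toward the mouth is a guess, and labs report mixed results on how much clearance persists without working cilia, but sizing the study for a near-total deficit carries a serious risk of wasting the cohort. We should first use one camera session for about three mice per genotype, extending imaging toward an hour with maintained anesthesia to compare both initial slope and later retention. Only then should we choose the endpoint and group size and induce the main cohort, staggered to fit our weekly slots so that animals do not develop lung disease while waiting.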